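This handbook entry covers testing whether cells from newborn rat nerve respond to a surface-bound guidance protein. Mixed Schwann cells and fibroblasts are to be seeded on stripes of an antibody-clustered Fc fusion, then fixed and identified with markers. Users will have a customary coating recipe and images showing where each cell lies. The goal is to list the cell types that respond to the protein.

Run the customary coating beside stronger ones, and judge each cell type separately.

1. Start with a dose series, increasing fusion protein and clustering antibody together. In embryonic mouse forebrain cultures, an EphB1-Fc coating that repels presumptive interneurons leaves striatal neurons evenly spread, although they gather on a stronger one. This is not established for nerve cells, so check yours without assuming that a fivefold increase suffices.
2. Pair every coating with Fc alone at matching molarity and antibody, because extra protein might itself bias position.
3. Divide each type's on-stripe fraction by the fraction of area striped. Unequal lanes distort raw counts, and pooling can conceal opposite responses.
4. If a type stays even throughout, enter "no preference at these doses" and compare a downstream signal on and off the stripes, since cells can detect a cue without redistributing.
5. Test motility separately if cells collect on stripes, because position cannot show stopping.
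6. When only a stronger coating gives a preference, inspect its control. Suspect an artefact if that shifts, and adopt the coating if it stays even.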